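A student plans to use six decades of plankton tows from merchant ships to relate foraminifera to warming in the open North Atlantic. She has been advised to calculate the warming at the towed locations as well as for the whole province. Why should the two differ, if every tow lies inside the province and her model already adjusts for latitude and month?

The cause is unsettled. Routes may drift toward colder water, for example in longitude, or cover warm and cool decades unevenly, and regression adjusts only for the terms it includes. The mismatch itself does occur in the North Atlantic Drift and sub-Arctic plankton records, where sampled temperatures can stay flat or fall while the province warms.

Using one monthly gridded product, fit temperature = month effect + a × latitude + b × year to the towed cell-months and then to the full grid. Compare b and its 95% interval. Where the slopes differ, report the foraminiferal trend as a trend in the samples only.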